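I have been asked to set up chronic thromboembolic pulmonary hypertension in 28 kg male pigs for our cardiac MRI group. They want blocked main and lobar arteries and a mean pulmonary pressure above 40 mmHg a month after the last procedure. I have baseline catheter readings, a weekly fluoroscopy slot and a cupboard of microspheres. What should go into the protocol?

I need something that both lasts and stays proximal. Clot dissolves, and those beads would travel peripherally, even with chopped silk added. Long silk forms persistent plugs in large arteries, probably by tangling, so I will use it alone.

I will cut thirty 15 cm strands of sterile size 0 silk per session, expecting to use 15–30. With the anesthetized pig normocapnic on room air, I will flush them forcefully, one per 10 mL saline syringe, through a long 6 Fr sheath. A Y-connector will admit my pressure catheter.

The weekly order is left, right, left, sparing the right cranial lobe to take redirected flow. I will stop once mean pulmonary pressure passes 40, 45 and 50 mmHg respectively, or earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete occlusion. Acute right ventricular failure can still kill, so I need reserve animals.

Four weeks later I expect about 50 mmHg. The evidence is thin, so I will check plug position angiographically in our first pigs, especially if pressure disappoints.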